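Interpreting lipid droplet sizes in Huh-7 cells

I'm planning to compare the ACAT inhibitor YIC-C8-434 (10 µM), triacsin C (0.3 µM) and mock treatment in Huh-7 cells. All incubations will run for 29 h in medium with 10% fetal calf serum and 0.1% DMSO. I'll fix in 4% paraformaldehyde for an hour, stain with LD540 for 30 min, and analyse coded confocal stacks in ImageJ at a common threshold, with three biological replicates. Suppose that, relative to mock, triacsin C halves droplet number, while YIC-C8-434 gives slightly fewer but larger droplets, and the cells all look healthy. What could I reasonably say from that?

Fatty acids from serum or synthesis are activated to acyl-CoA, then oxidised, built into membranes, or stored as triglyceride and cholesteryl ester. Triacsin C inhibits activation, restricting both stores, whereas ACAT inhibition restricts cholesterol esterification and leaves triglyceride synthesis available. DMSO could influence storage, but 0.1% is low and is present in the mock too. It would need a strong, drug-specific interaction to explain these differences, which is unlikely.

Paraformaldehyde fixation largely retains the stored lipid, and LD540 stains droplet cores without distinguishing the two ester classes. Thresholding then drops the smallest, dimmest droplets and can merge close neighbours. Some droplets lost with triacsin C may therefore have shrunk below detection, which still indicates depletion. Merging would mimic enlargement only if YIC-C8-434 caused substantial clustering, which should generally show as lobed objects in the stacks.

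It would be reasonable to conclude that, after 29 hours and without overt toxicity, triacsin C halves the number of detectable droplets, while YIC-C8-434 shifts the population towards slightly fewer, larger ones. This is consistent with acyl-CoA supply supporting droplet formation or maintenance, and cholesterol esterification influencing droplet size. Claims about fusion or altered lipid composition would require live imaging or lipid analysis.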